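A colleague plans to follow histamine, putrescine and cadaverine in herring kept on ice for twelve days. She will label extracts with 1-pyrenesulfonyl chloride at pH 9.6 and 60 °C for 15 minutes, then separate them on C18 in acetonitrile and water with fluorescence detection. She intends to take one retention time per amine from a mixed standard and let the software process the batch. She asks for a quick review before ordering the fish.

One retention time suits putrescine and cadaverine, but fully labelled histamine gives three widely separated peaks under these conditions, all with the same doubly labelled mass. In a mixed standard, two could easily be dismissed as impurities. She should first inject histamine alone at two concentrations, plus a reagent blank, and mark the peaks that scale and are missing from the blank. The last closely follows cadaverine, so she should aim for a resolution of at least 1.5 there. Adding the three areas calibrates linearly, although it has no proven edge over using one. She should start with that total in standards and herring alike.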